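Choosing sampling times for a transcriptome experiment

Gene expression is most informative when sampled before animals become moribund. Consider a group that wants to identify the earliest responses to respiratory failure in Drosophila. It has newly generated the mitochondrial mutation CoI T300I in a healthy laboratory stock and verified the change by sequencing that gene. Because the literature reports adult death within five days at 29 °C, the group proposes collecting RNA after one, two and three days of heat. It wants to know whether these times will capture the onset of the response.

There may be no respiratory failure to sample. The reported deaths require both T300I and an otherwise innocuous leucine at position 109 of mitochondrial CoIII. Proline, the commoner residue, leaves ATP and survival nearly normal. An uninformative expression profile could then be misread as tolerance of a defect.

The group should therefore type CoIII before choosing any times. A proline line is worth keeping as a suppressed comparison, but the affected line must be made afresh, since paternal crosses cannot replace mtDNA.

To do so, compare the mitochondrial coding regions of available cultures, including germline drivers, with that of the original mutant or its parent. Adopt the original maternal lineage or the nearest match homoplasmic for leucine. Transmit it through females while introducing transgenes through males. Establish that both sites are homoplasmic in the resulting mutants, and backcross these and a donor control to a shared nuclear background. Finally, measure survival at 29 °C in a small cohort, and place the RNA collections ahead of the decline actually observed.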